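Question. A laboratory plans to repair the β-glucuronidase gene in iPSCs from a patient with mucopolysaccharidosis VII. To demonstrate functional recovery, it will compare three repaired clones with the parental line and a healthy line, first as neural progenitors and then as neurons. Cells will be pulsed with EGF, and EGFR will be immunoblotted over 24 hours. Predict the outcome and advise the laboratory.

Model answer. The design treats the fate of one protein as a summary of several trafficking pathways. Since each pathway has its own requirements for entry and sorting, a disease may obstruct some and leave others open. Removing the cause produces no visible change in a pathway that was open all along.

Here gene repair removes the cause, and EGFR reports on the open pathway. All lines are likely to degrade it similarly at both stages, so successful repair could be judged functionally worthless.

Which cargo is affected has to be learned by experiment. The limited evidence indicates that patient neurons degrade EGFR but fail to degrade the coxsackievirus and adenovirus receptor (CAR), whereas progenitors degrade both. The distinction probably arises from CAR's uptake through lipid rafts. Enzyme replacement corrects the failure, so gene repair should too, although that remains a prediction.

The laboratory should assay both receptors in neurons and include enzyme-treated parental cells as a benchmark. CAR uptake is triggered by binding recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then warming to 37°C without ligand. Initial harvests at 0, 0.5 and 2 hours should be adjusted until healthy neurons show definite loss. Recovery is demonstrated if CAR persists in parental neurons and declines in the repaired clones.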